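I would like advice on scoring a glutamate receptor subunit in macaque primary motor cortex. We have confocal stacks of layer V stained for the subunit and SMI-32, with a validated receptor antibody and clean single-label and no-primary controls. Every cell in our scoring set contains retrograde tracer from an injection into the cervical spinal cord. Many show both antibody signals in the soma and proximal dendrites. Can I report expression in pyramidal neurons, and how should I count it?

Yes, you can score the overlap in the ordinary way. SMI-32 becomes misleading when it is the only evidence that a few large, receptor-positive cells are pyramidal, since it also stains some multipolar neurons that are probably interneurons. Your cells, however, transported tracer from the spinal cord. Corticospinal neurons are pyramidal cells, and local interneurons send no axon there, so they cannot have entered your scoring set. An additional principal-cell stain is unnecessary for this claim.

1. Sample fields systematically across the traced part of layer V, using a random start. Choose them without viewing the receptor channel, so that bright cells do not steer the selection.
2. Mark the tracer-filled, SMI-32-positive somata. Count each once, using a consistent rule such as the plane where its nucleus first comes into focus.
3. Set the receptor threshold from your controls and local background, and apply the same rule throughout. Exclude lipofuscin granules, which are common in large primate neurons and fluoresce in several channels.
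4. Judge overlap in individual optical sections. A maximum projection can place signal from above or below a neuron inside its outline.
5. Divide the number of receptor-positive marked cells by the total number of marked cells. Calculate this separately for each animal, and treat animals as the replicates.
6. Report that the subunit is present in SMI-32-positive corticospinal pyramidal neurons, giving that fraction and a representative image of each channel.

State the denominator clearly in the legend. Your fraction describes SMI-32-positive neurons that project to the injected level of the cord, and it may differ in other layers or projection classes. Within that population, you can use the word "pyramidal" without a qualifier, and the stacks you already have are suitable for the analysis.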